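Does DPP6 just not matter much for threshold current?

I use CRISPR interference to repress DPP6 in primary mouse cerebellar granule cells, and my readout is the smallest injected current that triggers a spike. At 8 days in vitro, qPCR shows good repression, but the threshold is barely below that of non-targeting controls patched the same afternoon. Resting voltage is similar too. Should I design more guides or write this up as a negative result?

Best answer: Try the same guides in older cultures first. At day 8 your neurons have not finished developing their resting properties. These settle after roughly a fortnight, and DPP6 depletion then makes a much bigger difference to resting conductance, which helps set threshold current. Your qPCR shows that the transcript is down, and your controls account for the day's conditions. Neither shows that the electrical phenotype has had time to appear.

Plate enough coverslips, and keep them fed, to patch between days 14 and 18. Count from plating. Before trusting the comparison, check that non-targeting cells spike repeatedly during current steps, with no sodium channel blocker present, and have a stable resting voltage and input resistance from day to day. Mix guides and controls within sessions. Alongside threshold, measure G = ΔI/ΔV using small steps around rest. Effective depletion should lower both.

This advice comes from limited experience with hairpins, so I cannot say how much you are missing. Test both groups at about days 10, 14 and 18, then commit to a window.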